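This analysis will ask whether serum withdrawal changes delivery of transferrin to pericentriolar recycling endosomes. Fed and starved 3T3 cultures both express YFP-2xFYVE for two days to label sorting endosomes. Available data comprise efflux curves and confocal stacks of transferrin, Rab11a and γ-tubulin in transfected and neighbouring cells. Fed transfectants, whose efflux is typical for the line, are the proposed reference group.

Verify that fed transfectants retain a centrosomal Rab11a cluster before estimating any serum effect. The reporter ties up PI3P and can abolish this compartment, much as Vps34 inhibition does, without slowing efflux.

For each cell, divide background-corrected juxtanuclear and subnuclear Rab11a by total Rab11a, and calculate transferrin's Manders overlap with Rab11a. Plot both against YFP intensity, because low brightness alone does not establish safety. Compare with untransfected neighbours, and add YFP-only and non-binding double C215S controls. Unless some expression range matches those controls, test serum withdrawal in cells without the reporter.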